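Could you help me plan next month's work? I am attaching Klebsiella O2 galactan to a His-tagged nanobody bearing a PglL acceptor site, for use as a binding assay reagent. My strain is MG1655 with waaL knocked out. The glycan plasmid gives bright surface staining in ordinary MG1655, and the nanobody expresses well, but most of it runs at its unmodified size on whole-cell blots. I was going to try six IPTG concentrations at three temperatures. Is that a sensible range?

I would test the host before spending the month on induction. MG1655 lacks O-antigen because wbbL is interrupted, and your knockout stops glycan from being diverted into lipopolysaccharide. Neither change removes the other native O-antigen genes, which can hold back O2 transfer by PglL for reasons still unknown.

Begin by putting a number on conversion. On an unsaturated anti-His blot, subtract background and divide the whole ladder by the sum of ladder and bare nanobody. The ladder should react with O2 serum and vanish without PglL.

If the fraction is as low as it sounds, delete the five genes from wbbH through wbbL with Lambda Red and remove the marker. Leave wecA, which initiates your glycan. Give both strains the same plasmids, add 1 mM IPTG at an OD600 of 0.6-0.8, and harvest after 10-12 hours at 30 °C.

Compare purified conjugate sugar per litre as well as conversion. A responsive system can gain about an order of magnitude in yield, but only this comparison will tell you whether yours does. If little changes, turn to glycan supply and the balance of PglL to nanobody.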